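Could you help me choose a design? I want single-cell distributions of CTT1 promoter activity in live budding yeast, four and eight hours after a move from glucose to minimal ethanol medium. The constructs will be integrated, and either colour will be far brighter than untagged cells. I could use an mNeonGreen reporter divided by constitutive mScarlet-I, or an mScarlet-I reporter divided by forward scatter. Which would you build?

Most people would worry about autofluorescence in stressed cells, but your signals will be well clear of it. My concern is that the treatment changes the very material you measure through. When that affects signal yield more in some places than others, it manufactures differences. Raman microscopists meet this in liquid crystals, where the field that rotates the molecules also disturbs the focus, so that similar rotations look different at different depths.

Your field is the medium change, and your depths are individual cells. After this shift, a subset acidifies strongly. You might expect both proteins to suffer equally, given their commonly quoted pKa values, but mNeonGreen loses brightness and mScarlet-I keeps it, probably because green is more readily quenched inside yeast. Your first design could therefore show a population with CTT1 apparently off when the promoter is equally active everywhere.

Build the second. Gate out doublets and budding cells, and divide each red pulse height by forward-scatter height. Size won't capture all variation in general expression, but it avoids that false split. Test the new reporter with a known inducer, such as salt stress. Then send constitutive controls for both colours through the same shift, and confirm at both times that red scales with scatter and that their quotient stays unimodal.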